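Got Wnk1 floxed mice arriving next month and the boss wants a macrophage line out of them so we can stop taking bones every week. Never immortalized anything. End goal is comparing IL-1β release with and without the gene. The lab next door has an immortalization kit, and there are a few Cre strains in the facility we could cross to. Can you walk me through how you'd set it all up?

I'd immortalize Cre-negative flox/flox marrow and add inducible Cre afterward. WNK1 restrains the NLRP3 inflammasome your assay needs, so permanently deleted cells tend to be lost from a line, probably by pyroptosis.

Check what the kit contains. With J2 virus, infect during the first few days in 20 ng/ml M-CSF, then wean off M-CSF over two to three months, with biosafety approval. Freeze spare marrow and confirm the line still releases IL-1β.

Transduce with CreERT2, select and bank before deleting. Crossing to Rosa26-CreERT2 also works, but takes two generations. Reserve LysM-Cre for primary macrophages, which tolerate the loss. For each experiment, give 0.5 µM 4-hydroxytamoxifen for 48 hours, titrating by blot, and assay as soon as WNK1 is gone.

Prime with 100 ng/ml LPS for four hours, then add 10 µM nigericin for 45 minutes. Include vehicle and tamoxifen-treated, unfloxed CreERT2 controls, and measure LDH and TNF to catch differences in death or priming.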